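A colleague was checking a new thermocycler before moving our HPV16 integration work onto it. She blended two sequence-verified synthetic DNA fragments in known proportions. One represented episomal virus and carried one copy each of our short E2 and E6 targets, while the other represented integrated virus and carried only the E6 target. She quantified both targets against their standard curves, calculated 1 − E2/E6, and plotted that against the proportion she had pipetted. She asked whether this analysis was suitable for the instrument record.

The analysis is suitable, and she should go ahead with it.

What a reviewer needs to establish with any such ratio is whether a molecule could count as integrated while still carrying the E2 target. In patient DNA it could, because the viral circle may open elsewhere in E2, in E1 or in the late genes. Finding those events calls for adjoining 1–2 kb amplicons from E1 through L1, each compared with E6/E7.

Her tubes contain just two defined molecules, and the one standing in for integrated virus lacks the E2 target by construction. There is no unknown breakpoint to find. The quantity 1 − E2/E6 therefore corresponds directly to the proportion of that fragment, and wider coverage has no role in this check.

She should compare the plot with the line of identity, apply our usual limits for bias and replicate scatter, and file it with the standard curves. If those limits are met, the record can state that the new instrument measures this ratio acceptably.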